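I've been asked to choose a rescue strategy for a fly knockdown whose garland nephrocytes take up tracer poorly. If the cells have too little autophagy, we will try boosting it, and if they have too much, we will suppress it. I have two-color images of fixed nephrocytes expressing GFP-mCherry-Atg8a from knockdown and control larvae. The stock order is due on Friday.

Most people would start by thresholding spots and calling the brighter, spottier genotype more autophagic. That could have me ordering stocks for the wrong rescue. In nephrocytes, active autophagy seems to use up the reporter before large vesicles become visible, and the red tag is too capricious to interpret.

I'll therefore quantify green over the entire cell, remove background, and average consistently chosen cells for each larva. My index is that average divided by the control larvae's mean. If the knockdown sits clearly above one, autophagy is probably reduced and we should try boosting it. If it sits below one, we should try suppression.

This only works if both groups had matching drivers, temperatures, UAS counts and microscope settings, so I'll look those up today. Sick cells might also change size or make less protein, which calls for a GFP-only comparison.

Not every lab sees the same behavior. Friday's order will include Tor and Atg5 RNAi, and my choice stays provisional until the former reduces the signal and the latter increases it.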